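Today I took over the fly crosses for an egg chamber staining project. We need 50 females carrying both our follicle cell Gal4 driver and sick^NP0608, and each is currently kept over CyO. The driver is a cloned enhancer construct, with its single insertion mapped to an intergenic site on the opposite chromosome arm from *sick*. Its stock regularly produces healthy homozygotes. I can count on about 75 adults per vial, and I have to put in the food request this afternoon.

A rushed estimate can promise flies that never emerge if the driver disrupts the very gene that is mutated on the other chromosome. That happens with 109-30-Gal4, which lies in *sickie* and fails to complement lethal sick^NP0608, taking the straight-winged share from one third to about zero.

Our driver, though, maps between genes on the other arm. Its healthy homozygotes also tell me that the chromosome carries no recessive lethal. It should provide a normal copy of *sick*, making the flies I want ordinary heterozygotes. I have no reason to remap it or redesign the cross.

I will use the standard calculation. CyO homozygotes die, leaving two curly adults for each straight-winged one. A vial of 75 should therefore give about 25 straight-winged flies, of which 12 or 13 will be female. For 50 females, I need 2 × 50/(75 × 1/3), or four vials on average. I will request five to allow for a slow vial, along with food for the usual driver-only controls.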